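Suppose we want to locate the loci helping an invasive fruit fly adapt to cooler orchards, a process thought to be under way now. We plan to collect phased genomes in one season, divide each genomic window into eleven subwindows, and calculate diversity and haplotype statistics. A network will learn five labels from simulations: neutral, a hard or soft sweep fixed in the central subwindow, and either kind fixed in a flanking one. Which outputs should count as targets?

Sampling catches each favored allele at whatever frequency it has reached. Training covers only frequency 1, so anything lower must borrow another label. For simulated mosquitoes, a central, unfinished hard sweep usually receives "linked" and rarely "soft". Counting only central labels therefore loses most such targets.

Since laboratories disagree on this outcome, measure it for the flies. Simulate central hard sweeps ending at 0.3, 0.6 and 0.9, and calculate loss = (linked + neutral calls) / simulations. If loss far exceeds that for fixed sweeps, train four more labels: partial hard, partial soft and their linked counterparts. Once fresh simulations confirm better recovery with few added errors, count all four central labels as targets.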